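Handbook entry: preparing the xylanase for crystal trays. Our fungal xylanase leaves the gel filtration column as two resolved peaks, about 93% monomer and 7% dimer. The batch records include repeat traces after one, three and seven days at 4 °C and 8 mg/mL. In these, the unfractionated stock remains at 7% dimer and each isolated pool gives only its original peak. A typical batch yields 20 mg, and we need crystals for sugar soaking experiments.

The standard practice is to keep the biggest peak, which can fail when monomer and dimer slowly interconvert. In such proteins, cold storage may turn a trace of dimer into the main species, and only one freshly separated form may crystallize. Our records show a fixed ratio and pools that stay pure for a week. That flaw therefore does not apply, and no ageing period or last-minute second separation is needed.

1. Run gel filtration once, as soon as the batch is ready, because waiting yields no more dimer.
2. Collect the monomer without the valley fractions, since dimer carried over will remain in the sample.
3. Confirm purity on a gel, as contaminants of similar size can elute alongside it.
4. Concentrate to about 8 mg/mL, where it is known to be stable, and centrifuge to remove particles.
5. Set trays within the week, because the records cover that period.
6. Flash-freeze spare aliquots to limit degradation.
7. Label trays by batch and keep them for months, since crystals can be slow to appear.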